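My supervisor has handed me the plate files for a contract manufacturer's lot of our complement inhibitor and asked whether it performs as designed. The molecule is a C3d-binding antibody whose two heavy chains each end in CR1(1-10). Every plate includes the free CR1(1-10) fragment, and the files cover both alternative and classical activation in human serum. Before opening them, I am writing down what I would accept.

Pairing CR1(1-10) units gives more than additive inhibition in the alternative pathway, probably through simultaneous binding to neighboring C3b, but not in the classical pathway. I therefore need two benchmarks. Dividing the free fragment's molar IC50 by the intact fusion's, I should see around 6 to 12 on alternative plates and around two on classical plates. If I simply counted domains, twofold everywhere would reassure me when it should prompt a check for lost bivalency. These benchmarks do not describe lot variation, so I will also request a verified lot for comparison.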